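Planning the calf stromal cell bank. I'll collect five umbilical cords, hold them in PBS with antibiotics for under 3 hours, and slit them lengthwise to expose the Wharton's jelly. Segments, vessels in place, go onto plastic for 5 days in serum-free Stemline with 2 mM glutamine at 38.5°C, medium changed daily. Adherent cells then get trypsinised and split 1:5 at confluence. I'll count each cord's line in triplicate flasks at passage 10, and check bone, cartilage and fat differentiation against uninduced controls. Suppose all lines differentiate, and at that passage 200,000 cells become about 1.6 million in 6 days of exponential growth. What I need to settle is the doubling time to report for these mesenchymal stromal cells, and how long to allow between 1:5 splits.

I'll start with what leaves the cord. Stromal cells crawl out of the exposed jelly, but with the vessels in place, trapped blood could release blood-forming cells too. Could those end up in the count? Most don't attach, so the daily medium changes carry them away. Some monocytes will stick, but they divide little and tend to stay behind at trypsinisation. Roughly ten 1:5 splits then dilute anything that isn't multiplying by about ten million-fold. To affect the result, blood cells would have to keep pace with the stroma throughout, which is very unlikely without haematopoietic growth factors.

The vessels can also contribute endothelial and wall cells. Endothelium should compete poorly in this medium, while perivascular stromal cells may well persist. They belong to much the same mesenchymal population, though, and the bone, cartilage and fat differentiation supports that identity. I'd describe the lines as cord-derived stromal cells, since I can't assign every founder to the jelly itself.

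Next I follow the cells into the counting flask. Some may fail to attach or be left behind at harvest, making growth look slightly slower. Losing 10% would shift the estimate by only about two to three hours, and the interval is stated to be exponential, so neither lag nor crowding should distort it much. Going from 200,000 to 1.6 million is an eightfold increase, or three doublings in 144 hours. Recovering from a 1:5 split takes log2(5), about 2.32 doublings, which comes to roughly 111 hours.

I would report a population doubling time of about 48 hours at passage 10, in serum-free Stemline at 38.5°C. I'd allow about five days between 1:5 splits, covering 4.6 days of growth plus some time to reattach, and check confluence from day four.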